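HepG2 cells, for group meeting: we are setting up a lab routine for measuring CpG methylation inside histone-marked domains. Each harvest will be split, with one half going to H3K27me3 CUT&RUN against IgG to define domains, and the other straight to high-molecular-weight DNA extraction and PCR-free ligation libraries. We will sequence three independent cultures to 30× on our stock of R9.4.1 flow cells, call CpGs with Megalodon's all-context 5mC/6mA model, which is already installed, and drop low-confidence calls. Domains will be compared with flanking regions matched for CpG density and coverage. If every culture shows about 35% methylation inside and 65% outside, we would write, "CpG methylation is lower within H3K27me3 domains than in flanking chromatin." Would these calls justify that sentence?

The caller needs native DNA and the pore chemistry it was trained for. Our libraries are PCR-free, so methylation survives, and R9.4.1 is the chemistry this generation of Megalodon models was built on. The sequenced half never sees antibody or nuclease, so CUT&RUN cannot select which molecules we read.

I am less sure of the all-context model, which I expect to be less accurate at CpGs than a dedicated one. Could 6mA confuse it? That would matter if we had marked the domains with an adenine methyltransferase, but we add none, and endogenous 6mA in human DNA is negligible. Ordinary miscalls shared by both regions would compress a difference rather than create one.

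Errors that depend on sequence would repeat in every culture, so replication does not dispose of them. But we are averaging many CpGs with density and coverage matched. To manufacture 30 points, leftover sequence differences would need, for example, contexts miscalled by 60 points more than the rest to differ in share by half of all sites. That is implausible for neighbouring, matched DNA.

Dropping uncertain calls could favour one state. However, 35% against 65% is an odds ratio of about 3.4, and a shared preference leaves that ratio intact. The filter would have to act more than threefold differently between the regions. Confusion with 5hmC is also too small, since it is scarce in cultured cancer lines.

HepG2 has broad hypomethylated regions that may coincide with H3K27me3, but that would explain the association without making it false. The sentence claims neither causation nor exact percentages, nor that both marks were measured on the same molecule.

If all three cultures show a gap of that size, I am comfortable writing the sentence. We will go ahead with the installed model and the routine as planned.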